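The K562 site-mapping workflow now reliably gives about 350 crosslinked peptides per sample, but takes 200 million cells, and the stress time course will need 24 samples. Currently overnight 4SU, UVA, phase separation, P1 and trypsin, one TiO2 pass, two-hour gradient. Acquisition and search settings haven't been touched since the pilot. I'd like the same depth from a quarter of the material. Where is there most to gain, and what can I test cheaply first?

I'd expect the cheapest gains from search and acquisition, though fourfold will probably need better recovery too. Test in this order:

1. Search existing files with NuXL or FragPipe, including 4SU adducts with and without H2S loss, and rescore at 1% crosslink FDR. Check that the list includes the single nucleotide with two phosphates, minus H2S (+385.9916 Da). It's easily omitted because P1 leaves monophosphates, yet it can be the commonest adduct.
2. Inject quarter loads of leftover material, comparing current settings with 150 to 250 ms MS2 fills, stepped collision energy and a 60 minute gradient for sharper peaks.
3. Enrich the TiO2 flow-through again. If it yields much, pool two passes and remove competing nucleotides more thoroughly beforehand.
4. Compare your UVA dose with double on small cultures, reading out interphase RNA.

Confirm the best combination on triplicates of 50 million cells. If depth still falls short, build a library from pooled time points and match between runs. Label before stressing, since stress alters 4SU incorporation.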